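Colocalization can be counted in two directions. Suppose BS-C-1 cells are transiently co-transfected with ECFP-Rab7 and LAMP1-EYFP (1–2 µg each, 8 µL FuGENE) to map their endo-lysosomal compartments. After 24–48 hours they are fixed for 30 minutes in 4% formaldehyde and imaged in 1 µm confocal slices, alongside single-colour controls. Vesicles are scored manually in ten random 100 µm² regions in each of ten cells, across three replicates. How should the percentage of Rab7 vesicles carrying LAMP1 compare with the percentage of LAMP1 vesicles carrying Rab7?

Both percentages have the same numerator, the number of vesicles carrying both markers. One divides it by all Rab7 vesicles and the other by all LAMP1 vesicles, so they differ only as much as those two totals differ. The question is therefore whether either marker has a large population of vesicles to itself.

Rab7 is recruited as early endosomes mature into late endosomes, and it remains on endolysosomes and many lysosomes. LAMP1 is an abundant membrane protein of those same compartments. Some newly matured endosomes will have Rab7 but little LAMP1, while some lysosomes and transport carriers will have LAMP1 without Rab7. Both groups should be minorities.

Could transient expression create the overlap by pushing the tagged proteins onto the wrong vesicles? To change the picture, it would have to merge populations that are normally largely separate, and these proteins already share most of their compartments. Both also keep their targeting signals. Surplus Rab7 tends to add cytosolic haze, and surplus LAMP1 tends to appear at the plasma membrane, neither of which is scored as a vesicle. Very bright cells may have enlarged or clustered endosomes, which could nudge the numbers upward, but extra double-positive vesicles enter both percentages and are unlikely to alter the comparison.

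The single-colour controls cover bleed-through, and the thin slices limit chance superposition. Scoring thirty cells should be ample to reveal a large asymmetry, although a gap of a few points could reflect variation between cells or the lower brightness of ECFP.

The two percentages should therefore be high and similar, at a rough estimate 70–90% in each direction. Most Rab7 vesicles will carry LAMP1 and most LAMP1 vesicles will carry Rab7, with only a small single-positive population on either side.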